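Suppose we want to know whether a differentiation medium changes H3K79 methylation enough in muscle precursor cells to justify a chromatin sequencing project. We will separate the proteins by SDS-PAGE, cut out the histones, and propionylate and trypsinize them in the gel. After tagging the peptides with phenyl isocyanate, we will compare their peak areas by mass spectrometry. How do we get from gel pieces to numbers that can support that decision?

Label with fresh 5% phenyl isocyanate, or PIC, for 90 minutes at 37 °C. That is the line to underline today. You may know the in-solution recipe of 1% for 60 minutes, and it remains right for in-solution histone digests. With peptides from a gel, however, it leaves an appreciable fraction unlabeled. Each affected peptide then appears in two forms, and the peak on which our sequencing decision rests gets smaller.

Now let us take the bench work in order. Draw the peptides out of the gel with 50% acetonitrile, followed by 100%. Do not add formic acid, because the amines must be unprotonated to react. Concentrate the extract to less than 3 µl, make it up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate. You now have 10 µl at pH 8.5.

Move to the fume hood, since PIC is toxic to breathe. Mix 5 µl of it into 95 µl of acetonitrile, and give each sample 3 µl of this fresh solution. After the 90 minutes at 37 °C, acidify with 8 µl of 1% trifluoroacetic acid and desalt.

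Our mark sits on the H3 73–83 peptide, so the chromatography deserves attention. Use a 50-minute gradient from 10 to 45% solvent B, which is 80% acetonitrile with 0.1% formic acid. It separates the labeled forms of that peptide better than 0 to 35% does.

Finally, tell the search engine that N-terminal PIC, at +119.0371 Da, is variable. Why? Our stronger reaction labels more of the material, but it may leave some behind, and a fixed modification would conceal that remainder.

So we prepare both the differentiated and control cells with the 5%, 90-minute reaction, and we judge the case for sequencing from those peak areas.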